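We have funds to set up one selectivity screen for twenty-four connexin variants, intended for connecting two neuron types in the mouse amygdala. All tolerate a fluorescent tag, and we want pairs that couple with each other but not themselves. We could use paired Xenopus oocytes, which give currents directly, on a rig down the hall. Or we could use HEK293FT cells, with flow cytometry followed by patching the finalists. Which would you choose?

Best answer: Your options differ in host as well as readout, and only one host resembles the destination. A direct measurement feels more authoritative, but it is direct only for the cell in which it's made. Proteins that interact there may not detectably interact elsewhere.

With connexins, the known mismatch would cost you candidates. An engineered variant can self-couple clearly in oocytes while showing no detectable self-coupling in mammalian cells or in mice. An oocyte screen would label it a failure although it suits your purpose. The cause hasn't been identified, and since the evidence is one variant, neither has the frequency.

Choose the HEK route. Transfect separate populations with green or far-red fusions and plate them together. Cells that dock internalize their neighbour's label, so score 100 × dual-labelled cells / transfected cells, excluding doublets. Use about six replicates against self, partner, Cx36 and Cx43, include known incompatible pairs, and check that each protein reaches the membrane. Patch the finalists in cells lacking Cx43 and Cx45, holding at −45 mV and stepping one cell from −160 to +70 mV.

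If you later borrow the oocyte rig to study gating and see self-coupling, keep the pair, provided that both mammalian self-pairings are convincingly at background. Those results decide whether to redesign.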